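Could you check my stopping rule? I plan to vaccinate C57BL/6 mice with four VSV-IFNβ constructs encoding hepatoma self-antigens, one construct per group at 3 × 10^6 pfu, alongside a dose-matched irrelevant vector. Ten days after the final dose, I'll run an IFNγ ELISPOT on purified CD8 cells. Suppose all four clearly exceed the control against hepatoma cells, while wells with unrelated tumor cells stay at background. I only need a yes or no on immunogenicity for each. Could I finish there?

Yes, that outcome would answer your question. The timing of such a screen matters when a candidate looks negative. A CD8 response to a self-antigen delivered by VSV can take weeks to build, and at a dose like yours it can be invisible on day 10 yet detectable on day 30. In the case you describe, all four are already positive, so you have no negative to misread.

I would proceed as follows.

1. Harvest the candidate and control groups together on day 10, and incubate the plates for 48 hours.
2. For each mouse, subtract unstimulated spots from hepatoma-stimulated spots, multiply by 10^6, and divide by the number of CD8 cells plated.
3. Show each group beside the irrelevant-vector group, with the unrelated tumor wells as evidence of specificity.

A later cohort might show that the responses change in size, but it could not undo the finding that each construct elicits one. With the separation you describe, record all four as immunogenic and close the screen on day 10.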